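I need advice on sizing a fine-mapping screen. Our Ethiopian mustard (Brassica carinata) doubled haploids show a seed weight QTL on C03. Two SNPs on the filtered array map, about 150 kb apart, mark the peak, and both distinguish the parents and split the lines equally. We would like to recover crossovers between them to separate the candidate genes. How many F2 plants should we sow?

Confirm that both parents have this C03 segment before sowing. In an allotetraploid, evenly segregating SNPs can sit inside a loss, probably because their probes detect the homoeologue. If so, extra plants will not deliver ordinary crossovers there. Reopen the unfiltered calls in chromosome order, looking for adjacent failures confined to one parent and the same half of the lines. Then sequence both parents across bases distinguishing B from C, using primers that bind both. B-only peaks suggest C is missing. Size the screen once normal neighbouring calls and double peaks support its presence in each parent.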